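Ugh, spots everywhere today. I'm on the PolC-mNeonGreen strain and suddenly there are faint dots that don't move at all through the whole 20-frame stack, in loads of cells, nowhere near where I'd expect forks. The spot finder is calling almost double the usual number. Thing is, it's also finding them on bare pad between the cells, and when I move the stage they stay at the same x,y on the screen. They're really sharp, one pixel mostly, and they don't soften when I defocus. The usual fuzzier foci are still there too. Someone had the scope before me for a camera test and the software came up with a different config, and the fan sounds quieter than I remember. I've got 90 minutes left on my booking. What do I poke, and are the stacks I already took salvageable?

Those are almost certainly hot pixels, probably because the test config turned the cooling down or off. Anything that ignores both stage and focus is on the sensor.

1. Before changing anything, save the config and take 50 to 100 dark frames with the light blocked, at the same exposure, gain and crop as your stacks. Note the sensor temperature. The dots should still be there, and these darks are your best chance of rescuing the data.
2. Load your usual config and check that the cooler and fan are on, with the normal setpoint. Allow 10 to 15 minutes to stabilize, and make a fresh pad meanwhile.
3. Compare gain, readout mode and, on an sCMOS, defect correction against an old file's metadata. If the temperature was normal, disabled correction is the likely culprit.
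4. Take new darks, and resume if they're clean. If the camera won't cool, restart it and the software once, then call the facility manager.

The stacks are probably fine for counts and positions. Subtract the averaged dark, replace the remaining hot pixels with their neighbours' median, and reject spots narrower than your PSF. Check that bare pad comes up nearly empty and foci per cell return to normal. Retake anything meant for intensity or bleaching-step measurements, since the noise is higher and the temperature may have drifted.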